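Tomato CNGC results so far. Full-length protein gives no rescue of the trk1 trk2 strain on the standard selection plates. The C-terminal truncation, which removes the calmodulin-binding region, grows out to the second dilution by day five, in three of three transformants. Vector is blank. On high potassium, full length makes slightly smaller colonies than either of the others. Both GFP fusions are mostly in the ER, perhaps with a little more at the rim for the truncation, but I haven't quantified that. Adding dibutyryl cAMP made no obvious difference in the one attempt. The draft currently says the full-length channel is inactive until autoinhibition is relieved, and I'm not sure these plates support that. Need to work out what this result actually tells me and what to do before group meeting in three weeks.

The plates show that truncation permits rescue, but they don't establish autoinhibition. Better surface delivery, higher expression or lower toxicity could also explain it. The smaller full-length colonies might even mean it's active, and one negative cAMP attempt says little.

For now I'll write, "C-terminal truncation enables partial complementation, consistent with a negative regulatory role for this region."

This week I'll start a pore mutation in both constructs, testing whether rescue and toxicity need conduction, and repeat the spots from 1 to 30 mM KCl. A weak channel can look dead on standard plates yet rescue just below where vector starts growing. That isn't universal, so I'll check full length against vector there. Next week I'll compare protein levels by anti-GFP blot, check that the truncated fusion rescues, and quantify rim signal against an ER marker. Week three is for spotting the mutants.

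Similar abundance and localisation would favour autoinhibition, though claiming it needs calmodulin-site mutants and ideally recordings.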